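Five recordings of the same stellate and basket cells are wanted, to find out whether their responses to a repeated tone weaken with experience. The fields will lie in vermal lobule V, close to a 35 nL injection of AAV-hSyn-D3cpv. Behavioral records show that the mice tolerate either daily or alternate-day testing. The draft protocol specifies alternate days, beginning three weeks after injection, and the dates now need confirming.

Accepting those dates could mean finding no cells, or mistaking their decline for habituation to the tone.

A useful recording needs both enough indicator and an intact neuron. Direct synapsin-driven expression supplies the first by days 3–4. The second fails around day 6, when axons bleb ahead of cell death. Intraperitoneal mannitol (15%, 30 mL/kg, 15 minutes before virus) postpones this to about day 12. Allowing for variation gives a deadline D of day 5 or day 10 after injection.

A series of n sessions, spaced s days apart and starting on day t, ends on t + (n − 1)s. Therefore t ≤ D − (n − 1)s.

Even with mannitol, alternate days require t ≤ 2, before the cells or mice are ready. Daily sessions give t ≤ 6, so use mannitol and record on days 5–9. Recovery takes about three days, leaving days 3–4 for mapping and head fixation. Familiarization must therefore precede surgery.

Because D is poorly established, measure it. Image pilot cells every two to three days from day 3, and place D two to three days before the first beading, swelling or loss.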